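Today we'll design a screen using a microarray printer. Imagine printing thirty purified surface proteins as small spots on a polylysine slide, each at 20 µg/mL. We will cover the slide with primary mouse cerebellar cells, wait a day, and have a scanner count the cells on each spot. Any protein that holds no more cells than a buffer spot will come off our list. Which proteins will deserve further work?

A cell count includes cells held by the slide as well as cells held by the protein. When the slide already does the job, an active protein can have little left to add.

Take the adhesion protein ALCAM in sparse, serum-free chick sensory cultures. Non-neuronal attachment is nearly flat across ordinary coating doses, but follows ALCAM density once the surrounding glass is nonstick. Should something similar apply to our mouse cells, we would throw away good candidates.

Different labs see different things here, so look at your own slide. Include bare glass and polylysine alone, print laminin as a positive control, and dilute each candidate to well below 1 µg/mL. Keep the ordinary format wherever a protein clearly differs from polylysine and follows dose.

Where the blanks do as well and dilution changes little, verify that the protein stayed on the spot. The first thing to try next is coupling it to a slide blocked with polyethylene glycol, whose protein-free spots must remain empty all day. Leave those candidates on the list until that retest is done.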